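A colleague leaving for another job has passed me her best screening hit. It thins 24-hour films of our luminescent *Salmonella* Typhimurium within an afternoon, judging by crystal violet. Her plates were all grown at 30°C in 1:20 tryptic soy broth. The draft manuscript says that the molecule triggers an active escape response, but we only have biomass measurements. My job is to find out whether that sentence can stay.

What I need is a film that stays attached while switched off and can then wake up. A dash of sodium azide at 0.1% is tempting, but the cells could remain responsive and make me reject a correct claim. Silencing is likelier to take around 6% (w/v) for two hours.

Evidence for that figure is narrow. I'll therefore follow established films in 0–10% azide, with 0.5% as the lowest dose, reading luminescence every quarter hour overnight. The mildest treatment that holds background becomes my pretreatment.

Then I'll compare hit against vehicle, both in continued full-strength azide and after its removal, while checking darkness on a spare plate. I'll stain at two and four hours and express blank-corrected absorbance as a percentage of the matching vehicle. The sentence stays if azide preserves the film, blocks dispersal, and allows it again on removal. That recovery argues against my having simply killed everything. Equimolar sodium chloride will check for salt effects.

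This much azide can be fatal, so I'll weigh it in the hood and rinse it away before acidic destaining.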